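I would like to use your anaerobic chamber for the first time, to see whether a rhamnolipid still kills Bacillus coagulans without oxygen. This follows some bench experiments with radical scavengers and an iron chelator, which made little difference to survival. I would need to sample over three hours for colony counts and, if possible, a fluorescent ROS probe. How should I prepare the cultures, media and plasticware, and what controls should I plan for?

Start by checking that your strain grows anaerobically in your medium, and allow two days for materials to lose their oxygen. I would expect killing to persist, given rhamnolipid's action on membranes.

1. Bring in tips, tubes and plates 48 hours ahead, since plastic releases oxygen slowly. Equilibrate small volumes of broth, diluent and rhamnolipid, loosely capped, for 24 to 48 hours.
2. Use glucose-containing medium with 50 to 100 mM buffer, and check the final pH. Fermentation and chamber CO2 acidify it, changing rhamnolipid activity. Omit cysteine and thioglycolate, which scavenge ROS, and keep resazurin in a separate indicator tube.
3. Grow the starter inside, then subculture to an OD600 near 0.3 at your usual temperature. Check microscopically for spores, which would mimic resistant survivors.
4. Run treated and vehicle cultures inside and outside, in three independent experiments, sampling at 0, 30, 60, 120 and 180 minutes.
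5. Dilute, plate and incubate inside on pre-reduced agar, because air exposure could cause damage during recovery.

Treat the anaerobic probe reading as a negative control for ROS, keeping samples sealed because air can generate signal. Include unstained cells, cell-free probe with rhamnolipid and an aerobic peroxide control.

Also measure signal and counts aerobically with and without chelator, in treated and vehicle cultures. Your lack of rescue is inconclusive unless the chelator lowers the signal during treatment, because dipyridyl, even when harmless alone, can increase radical signal and killing by a membrane-active compound. This varies between compounds and may not apply to your strain or chelator, so check it.

Arrange an airlock induction beforehand, and label everything outside, as the gloves make writing awkward.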